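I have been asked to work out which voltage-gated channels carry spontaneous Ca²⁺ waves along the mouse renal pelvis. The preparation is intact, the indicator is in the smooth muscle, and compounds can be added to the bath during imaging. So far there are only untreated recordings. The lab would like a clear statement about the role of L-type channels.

My first instinct is to add a standard L-type blocker and see whether the waves stop. Here, though, the bottle I pick could decide my conclusion. Isradipine at 1 µM can make waves undetectable, while equally concentrated nicardipine can leave them about as frequent and far-reaching as before.

What would each outcome mean? Survival might come from Cav1.3, whose transcripts outnumber those of Cav1.2 here and which responds less readily to dihydropyridines. Disappearance might partly come from isradipine reaching T-type channels. Above all, then, I need both drugs over a wide range, beside a selective T-type blocker.

I will split tissues among those two, TTA-A2, and vehicle followed for the same duration. Three animals per arm will give a variance for planning the rest. I'll use 1, 10 and 100 nM, then 1 and 10 µM, allowing ten minutes before recording for five. For fixed-dose imaging, I'll take ten untreated minutes and twenty at 1 µM.

Roughly half of waves die out unaided, so I'll measure frequency and amplitude at the proximal and distal ends separately. From a space-time map along the pelvis, I'll divide every wave's distance, however short, by that recording's longest and multiply by 100. Each animal contributes one average. Wall tracking will catch contractions that fluorescence misses.

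I should settle the wording now. "Supports L-type dependence" requires both dihydropyridines to work at submicromolar levels. An effect of isradipine alone earns only "isradipine-sensitive", through Cav1.3, T-type channels, or both. TTA-A2 inhibition would support a T-type role while leaving that choice open. I won't call surviving waves L-type independent. Blocking the response to 60 mM KCl only shows that the drug is active, since depolarisation favours block.

This reasoning rests on little evidence and may not transfer to other tissues. My indicator cannot identify the targeted cells, and settling the subtype needs cell-specific knockouts or dihydropyridine-insensitive channels.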